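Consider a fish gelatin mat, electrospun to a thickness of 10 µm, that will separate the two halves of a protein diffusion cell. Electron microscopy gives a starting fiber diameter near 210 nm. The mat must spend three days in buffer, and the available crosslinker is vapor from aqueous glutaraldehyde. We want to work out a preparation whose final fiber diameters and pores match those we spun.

The reservoir releases both aldehyde, which stabilizes gelatin, and water, which softens it. The final micrograph records their competition, since fibers that soften before they are fixed can thicken and merge.

Reducing the aldehyde sacrifices stability and leaves the humidity, while a frame only holds the edges. We therefore want an adjacent material that absorbs water, greatly exceeds the gelatin in amount, and remains soluble afterward. Polyvinylpyrrolidone (PVP) fibers meet these requirements. Softened PVP might seem bound to flood the pores, but it forms a film beneath gelatin that stays fibrous.

It follows that we should spin about 175 µm of PVP, spin the gelatin onto it, and enclose both over 25% glutaraldehyde for 90 minutes at room temperature in a fume hood. Because the film supports handling only while dry, we clamp first and dissolve it second. Four hours in 2 M glycine and two buffered saline washes finish the preparation.

Moisture uptake is an inferred mechanism, and fish gelatin may behave differently. Measure about 100 fibers before and after, include an unbacked control, and confirm three-day survival.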